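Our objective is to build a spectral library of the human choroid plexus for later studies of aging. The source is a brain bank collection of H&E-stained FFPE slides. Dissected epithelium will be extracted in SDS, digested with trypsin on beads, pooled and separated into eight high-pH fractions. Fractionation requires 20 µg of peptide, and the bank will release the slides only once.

Reaching 20 µg depends on cleaning the proteins before reduction and alkylation. Performing those reactions in H&E lysate can sacrifice up to four fifths of the peptides, with eosin probably responsible. We will therefore capture untreated lysate on SP3 beads in 70% acetonitrile, apply two 70% ethanol washes and one acetonitrile wash, and resuspend in ammonium bicarbonate. DTT, iodoacetamide and trypsin will follow in sequence. Recovery should resemble that of unstained tissue. Because supporting evidence is sparse, we will confirm this fluorometrically on matched stained and unstained spares before using the collection.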